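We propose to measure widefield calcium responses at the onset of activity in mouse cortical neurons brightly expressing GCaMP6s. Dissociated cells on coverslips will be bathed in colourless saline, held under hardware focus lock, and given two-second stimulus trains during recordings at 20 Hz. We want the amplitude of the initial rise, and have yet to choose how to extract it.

Most reviewers would ask about focus drift, but the lock takes care of that. More interesting is that a green signal will be read just as the preparation changes state. If a sample's own optical properties shift then, the shift passes for the target's. Tissue matrix, for example, loses some of its glow when crosslinking reagents are added, possibly through oxidation, so crosslinking reads low.

In running mice imaged through cleared skull, a fast rise and slow decline can appear without any indicator, probably through changing absorption by blood, and matched GFP animals are needed. That requires blood in the light path, and these cultures have none.

Proceed conventionally. Outline each soma, subtract nearby background, take F0 from the second before stimulation, and report peak (F − F0)/F0, with no haemodynamic correction.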